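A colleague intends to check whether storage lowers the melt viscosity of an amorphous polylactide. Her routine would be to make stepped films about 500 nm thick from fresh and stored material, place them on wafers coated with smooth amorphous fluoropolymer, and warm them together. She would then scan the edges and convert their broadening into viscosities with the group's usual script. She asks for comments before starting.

Faster levelling can mean either lower viscosity or slip at the substrate. Polystyrene slips on such coatings, more so with longer chains up to a plateau, which is reason to check polylactide.

She should anneal identical films on silicon alongside. In ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], h is height, b is slip length and v is surface tension over viscosity. Silicon, fitted with b = 0, supplies v. Fixing v and the thicknesses leaves only b for the coated samples, and two base thicknesses should agree on it. She should judge storage from the silicon viscosities.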